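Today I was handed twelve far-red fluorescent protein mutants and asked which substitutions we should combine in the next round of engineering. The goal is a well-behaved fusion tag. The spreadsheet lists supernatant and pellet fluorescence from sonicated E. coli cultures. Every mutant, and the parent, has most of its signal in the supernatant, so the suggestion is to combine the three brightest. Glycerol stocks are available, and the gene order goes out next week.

Before choosing substitutions, I need to know whether these mutants really are equally soluble. Brightness cannot tell me, since aggregated protein can fluoresce. Sonication can also push those aggregates into the supernatant, which could explain why everything looks alike. I might end up combining the stickiest mutations. I will relabel the column "extractable by sonication, solubility undetermined" and measure again with mild detergent.

1. I will grow replicates of the mutants, parent, mEGFP, empty vector and a known aggregator if we have one, matching temperature, maturation time and freezing history.
2. I will weigh the pellets, add 4 mL of B-PER per gram of wet cells, and vortex gently without making bubbles.
3. The tubes will rock for 15 minutes at room temperature, with no sonication. If any are viscous, all get nuclease.
4. After saving some total lysate, I will spin at more than 20,000 × g for 10 minutes, collect the supernatant and resuspend the pellet to the same volume in B-PER.
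5. I will read background-subtracted fluorescence at linear dilutions, confirm that supernatant (S) plus pellet (P) roughly matches the total, and rank by S/(S + P).

Poor mEGFP extraction would point to unbroken cells, so I would add a freeze-thaw cycle throughout. SDS-PAGE will reveal any dark, misfolded protein. Gaps smaller than replicate variation count as ties.

The case for detergent is anecdotal, and other labs have had mixed results, so I will split a few cultures and lyse them both ways. If mEGFP extracts fully with both but a mutant needs sonication, I will suspect aggregation.

Then I can choose substitutions from bright mutants that extract well in detergent. The combined variants will need the same test, followed by size exclusion with light scattering, the organized smooth endoplasmic reticulum assay and trial fusions in mammalian cells.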